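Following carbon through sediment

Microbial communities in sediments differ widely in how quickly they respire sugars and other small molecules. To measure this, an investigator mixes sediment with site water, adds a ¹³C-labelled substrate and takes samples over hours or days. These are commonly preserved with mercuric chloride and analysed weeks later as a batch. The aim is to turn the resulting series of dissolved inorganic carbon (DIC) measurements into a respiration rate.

Such a series is trustworthy only if respiration ended at sampling. Even about 4 mM mercuric chloride does not guarantee this. Sulfide and organic matter can bind mercury, although the cause and frequency of failures remain uncertain. The error can be large: if a vial contains 100 µM fully labelled glucose, respiring just a twentieth during storage adds 30 µM labelled DIC.

The safeguard is a separate record of substrate consumption. At every time point, including zero, an unpoisoned aliquot is immediately frozen at −20 °C or colder. Its labelled substrate is later measured by gas chromatography–mass spectrometry against salinity-matched standards. Each poisoned vial should then satisfy

[DIC] × (sample ¹³C atom fraction − natural atom fraction) ≤ n × (S₀ − Sₜ),

where n counts labelled carbons per molecule, and S₀ and Sₜ are the starting and remaining labelled substrate concentrations. Vials breaking this limit by more than the combined measurement error are reported and omitted from the regression.

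Because biomass and fermentation products also take up label, passing does not prove that fixation worked. The dose should therefore be tested beforehand by adding label to fixed water from live slurry and checking whether labelled DIC rises over the full storage period.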